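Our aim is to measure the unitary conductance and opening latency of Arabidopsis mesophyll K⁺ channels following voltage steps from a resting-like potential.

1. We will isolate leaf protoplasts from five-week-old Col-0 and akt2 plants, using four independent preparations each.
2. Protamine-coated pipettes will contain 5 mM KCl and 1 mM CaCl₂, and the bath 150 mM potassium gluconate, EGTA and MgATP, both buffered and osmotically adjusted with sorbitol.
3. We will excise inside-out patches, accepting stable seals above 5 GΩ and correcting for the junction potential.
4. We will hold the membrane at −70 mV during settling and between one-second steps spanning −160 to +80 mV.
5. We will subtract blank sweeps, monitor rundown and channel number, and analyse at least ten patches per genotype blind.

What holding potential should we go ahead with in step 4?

With 5 mM potassium outside and about 150 mM on the cytoplasmic face, I put the potassium equilibrium potential near −85 mV. A hold at −70 mV sits slightly positive of that, so it should draw little standing current and resembles a cell whose voltage is set mainly by potassium. An intact mesophyll cell with an active proton pump can rest much more negative, but copying that would risk opening inward rectifiers before the step and straining the seal.

For latency, I want the voltage-gated channels mostly closed beforehand. Inward rectifiers generally need stronger hyperpolarization than −70 mV, and outward rectifiers should be only slightly active this close to potassium equilibrium. The proposed value therefore falls in the quiet interval, with steps to −160 and +80 mV reaching both activation ranges.

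I did wonder whether the genotypes would begin their steps in comparable states, because AKT2 can operate in a weakly rectifying mode and may already be open in Col-0. But that is part of the channel's behaviour, and another reasonable holding voltage would not reliably close it. Such openings still give a conductance, although a channel already open has no first latency. Unequal channel numbers could also make one genotype seem faster, since the first of several channels opens sooner than a lone one, but you are already monitoring that, along with rundown after excision.

Protamine is positively charged and could alter the local surface potential near the glass. It is common to both genotypes, however, and nothing here implies an offset of known size that should be built into the hold. Gluconate produces an appreciable junction potential, which you already correct, and blank subtraction deals with the capacitive transient that could obscure early openings. At your minimum seal resistance, the holding leak would be about 14 pA, a manageable baseline if the seal is stable as required.

I am fairly confident that the outline is right as written. Go ahead with a junction-corrected membrane potential of −70 mV, which in an inside-out patch means the pipette is at +70 mV relative to the bath.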